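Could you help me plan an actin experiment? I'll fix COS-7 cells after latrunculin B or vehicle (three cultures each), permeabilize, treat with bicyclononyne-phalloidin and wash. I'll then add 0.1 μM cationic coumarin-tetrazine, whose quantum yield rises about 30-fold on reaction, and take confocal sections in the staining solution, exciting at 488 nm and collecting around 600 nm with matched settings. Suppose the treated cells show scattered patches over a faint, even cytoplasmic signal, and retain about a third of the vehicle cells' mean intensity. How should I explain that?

I start with what the probe sees. Phalloidin binds filamentous actin, while latrunculin B sequesters monomers, so filaments that keep turning over are lost. Stress fibres and much of the cortex should disappear, leaving scattered remnants. Because phalloidin is added after fixation, it cannot protect filaments against the drug.

My main question is whether imaging in the dye solution could create the faint signal or distort the ratio. Unreacted dye at 0.1 μM, with a thirtieth of the quantum yield, should be roughly as bright as 3 nM of product. Cellular filamentous actin is typically present at tens of micromolar in subunits, so even labelling a few percent would put it far above that background. Confocal sectioning also rejects most light from the overlying solution, and unbound phalloidin has been washed away.

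Could the cationic dye stick to cells instead? Fixed, permeabilized mitochondria have no membrane potential to concentrate it, although some binding to membranes or nucleic acids is possible. It would need to accumulate or brighten by roughly a hundredfold or more to rival the labelled actin, which seems unlikely at this concentration. It might contribute a little haze, but a similar background in both groups would make the loss look smaller and could not explain the change from fibres to patches.

I would therefore explain the result as latrunculin-induced loss of filamentous actin. The patches are residual filament clusters, and the faint, even signal probably comes from short or unresolved filaments plus a little background. I would not call it monomeric actin, which phalloidin does not appreciably bind. I would report that mean phalloidin signal fell by about two thirds, using intensity summed through each cell if I wanted total filament content. A well without bicyclononyne-phalloidin would show how much of the haze to subtract, but I would expect the interpretation to stand.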